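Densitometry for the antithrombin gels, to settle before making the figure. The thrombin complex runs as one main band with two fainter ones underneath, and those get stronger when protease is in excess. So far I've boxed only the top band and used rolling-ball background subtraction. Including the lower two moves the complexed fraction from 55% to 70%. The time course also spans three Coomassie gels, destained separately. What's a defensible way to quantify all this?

I'd count all three bands as complex. The lower two are almost certainly complex that has been clipped by free thrombin, which is well known for serpins and fits their increase with excess protease. They still represent antithrombin that trapped a protease, so boxing only the top band undercounts, most severely where protease is highest. Check that they run above free antithrombin and are absent from both single-protein lanes. If doubt remains, blot for both proteins, or run excess antithrombin, which should largely suppress them. Stopping future samples with PPACK before adding hot SDS buffer prevents further clipping during preparation.

Calculate the fraction within each lane, as summed complex divided by all antithrombin-containing bands, including any cleaved free antithrombin. Coomassie reports roughly mass, and the complex includes thrombin, so for a molar fraction divide each intensity by its molecular weight first (about 58 kDa for antithrombin and 95 kDa for intact complex). That correction is approximate because proteins bind dye differently. Otherwise, label the axis as fraction of stain intensity.

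Within-lane ratios cancel most loading and destaining differences, so the three gels can be combined, provided you never compare raw intensities between them. Faint bands do suffer most from heavy destaining, so check that any shared samples agree. If there are none and the curve steps between gels, rerun the key time points together. Next time, put a common reference sample on each gel, and a twofold dilution series on one to confirm linearity.

Rolling-ball subtraction is fine on unsaturated original scans. Use one radius throughout, several times the height of the whole cluster so it doesn't eat into the faint bands, and check that doubling it barely changes the result.

For the figure, plot total complex, bracket the three bands on the gel image and mark the gel boundaries. State the rule in the methods, and put the top-band-only values in the supplement to show whether the conclusion depends on it.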